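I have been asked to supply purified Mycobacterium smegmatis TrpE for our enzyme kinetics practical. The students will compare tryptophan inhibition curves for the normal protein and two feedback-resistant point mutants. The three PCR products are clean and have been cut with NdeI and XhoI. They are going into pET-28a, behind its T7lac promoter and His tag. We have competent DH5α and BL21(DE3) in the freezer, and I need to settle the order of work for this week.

Do these mutants need special handling? Feedback-resistant trpE can be unrecoverable in E. coli when a constitutive promoter such as hsp60 drives it, probably because the unchecked enzyme drains chorismate or makes too much anthranilate. With that kind of shuttle construct, I would put the ligation directly into the mycobacterium.

That trouble requires the cloning host to make the enzyme, however. My inserts sit behind T7lac, and DH5α has no T7 RNA polymerase. The genes will be essentially silent while I build the plasmids, so ordinary cloning is the right choice.

I will ligate all three, transform DH5α, and select on LB with kanamycin. I will miniprep a few colonies per construct and sequence each whole insert to confirm the intended codon and exclude PCR errors. The verified plasmids will then go into BL21(DE3), with glucose in the starter cultures to keep basal expression low. I will induce with IPTG in mid-log phase and purify the proteins on nickel resin.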